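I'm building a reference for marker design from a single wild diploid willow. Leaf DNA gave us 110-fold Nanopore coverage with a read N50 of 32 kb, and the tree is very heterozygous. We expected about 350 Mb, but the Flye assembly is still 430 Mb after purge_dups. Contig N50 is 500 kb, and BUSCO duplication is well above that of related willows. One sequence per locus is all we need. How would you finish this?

**Best answer:** Use the contigs that purge_dups flagged as haplotigs to decide which reads to throw out, then rerun Flye on what is left. Wherever your tree's two haplotypes differ strongly, Flye meets alternative routes and tends to stop. Stricter purging would shrink the assembly but leave those contig ends in place. With reads from just one allele, Flye can often continue.

Write down your size, N50 and BUSCO figures, then work through this cycle.

1. Put the haplotigs and retained contigs in one alignment target so that they compete for reads.
2. Map the current reads with LAST and pass the output through last-split, which places each segment uniquely.
3. Make a read file omitting those assigned to haplotigs. Unmapped reads stay in. I would omit a split read if most of its aligned bases hit haplotigs, although that rule is untested.
4. Assemble this file in a new directory and record the same figures.
5. Look at the depth histogram, set fresh cutoffs, and run purge_dups. Regions you have filtered will be near 55-fold, which should still assemble, but that depth no longer proves a contig redundant.
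6. Go around again until it reports no haplotigs.

Now line up all the rounds and pick the best tradeoff of N50 against duplicated BUSCOs. Gains usually come early, so don't automatically take the last. Discard any round whose completeness falls appreciably. Willows retain real duplicates from an ancient genome duplication, so use relatives scored with identical settings as your guide.

Map all your original reads to the winner, expecting mostly full depth outside hemizygous or extremely divergent regions, and polish it. The sequence will switch between parental haplotypes.

This approach rests on a handful of much smaller tunicate genomes and hasn't been compared with purging plus scaffolding. Keep your once-purged assembly as the one to beat.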